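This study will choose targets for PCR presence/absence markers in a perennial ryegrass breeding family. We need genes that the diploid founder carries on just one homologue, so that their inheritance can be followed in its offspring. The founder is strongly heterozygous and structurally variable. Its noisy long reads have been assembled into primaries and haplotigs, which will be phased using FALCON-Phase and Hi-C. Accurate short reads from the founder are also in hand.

**Preparation.** We will remove duplicates with purge_dups, repurge and rename the haplotigs, and record assembly length and Merqury completeness.

**Sequence retention.** Our best targets may lie in haplotig ends with no match on the primary, which standard placement deletes. We will therefore modify the coordinate conversion so that each placed haplotig extends from zero to its last base, using the alignment only for location. Since the benefit is sparsely documented, we will also mince without the modification and omit it if losses are negligible.

**Acceptance.** Minced length must approximately match input after allowing for unplaced haplotigs. Across the two phases together, missing read k-mers at half the homozygous depth must remain near baseline. Each phase will be screened for duplicated k-mers and BUSCO genes.

**Target selection.** Pseudohaplotypes will serve for annotation only, because their copied primary sequence can make hemizygous genes appear homozygous. Candidates will come from alignments of unzip-style haplotigs to phased primaries. Before ordering primers, we will require roughly half-normal depth and reads spanning the breakpoints, as incomplete haplotigs can imitate absence and retained ends may be mispositioned.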